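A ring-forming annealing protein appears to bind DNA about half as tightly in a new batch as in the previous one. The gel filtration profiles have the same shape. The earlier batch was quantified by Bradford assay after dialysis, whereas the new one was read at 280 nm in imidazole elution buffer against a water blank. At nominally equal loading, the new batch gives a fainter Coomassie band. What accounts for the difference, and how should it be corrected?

The new batch's concentration has most likely been overestimated, so you're adding less protein than you think. Imidazole, particularly its impurities, absorbs at 280 nm, and a water blank counts that as protein. The fainter band supports this, and a twofold overestimate would explain the whole apparent loss of affinity. Bradford also has its own protein-dependent bias, so the old value may be off too.

1. For a quick check, read the elution buffer against water and subtract that from the original reading. This is only approximate if you eluted with a gradient.
2. Dialyse or desalt the new batch into the same buffer as the old one, which also removes any effect of imidazole or salt on binding.
3. Spin both batches and measure A280 against that buffer, using the calculated extinction coefficient. Check that A260/280 is near 0.6, because nucleic acid carried over would both inflate the reading and compete for binding. If it's above about 0.8, clean up on heparin.
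4. Run a twofold dilution series of both on one Coomassie gel to confirm that they match, then repeat the binding side by side.

If material is scarce, normalize the new batch to the old by band intensity and replot your existing curves. Only if a gap remains should you compare active fractions, by titrating against DNA held well above the Kd.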